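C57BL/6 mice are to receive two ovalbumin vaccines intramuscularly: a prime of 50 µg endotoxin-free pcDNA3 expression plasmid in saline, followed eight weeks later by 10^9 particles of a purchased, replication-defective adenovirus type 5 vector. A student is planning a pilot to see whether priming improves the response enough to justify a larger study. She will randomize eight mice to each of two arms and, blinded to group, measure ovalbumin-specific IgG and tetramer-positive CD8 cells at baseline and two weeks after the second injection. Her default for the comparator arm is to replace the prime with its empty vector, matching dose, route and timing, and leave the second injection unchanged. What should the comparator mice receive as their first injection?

The difference she wants to measure begins with plasmid entering cells and producing ovalbumin. That should generate memory B and T cells, which the adenovirus recalls eight weeks later. The comparator needs to lack that first antigen exposure without otherwise distorting the response to the adenovirus.

Empty pcDNA3 supplies the same injection injury and bacterial DNA, including CpG motifs. Could that stimulation alter the later response? Acute inflammation should subside well within eight weeks, and endotoxin-free DNA removes another stimulus. Any lingering backbone effect would be shared by both arms.

Could the empty plasmid prime against something in the adenovirus? Both may use a CMV promoter, but a promoter is not translated and supplies no shared peptide. The backbone does encode a neomycin resistance protein that can be expressed in mammalian cells. However, both arms receive that gene, so even if the purchased vector carried it too, the exposure would be matched. The plasmid encodes no adenoviral capsid, so neither arm should acquire neutralizing antibodies against the second vaccine.

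At the readout, responses to DNA or backbone products should not register as ovalbumin-specific IgG or tetramer binding. Comparator mice will be making a two-week primary response, while primed mice should be making a recall response, possibly on top of persisting antibody. That asymmetry is the benefit she is asking about. A strong response to the adenovirus alone could narrow the gap, but that would bear on whether priming is worthwhile at this dose, and changing the first injection would not fix it.

Would saline answer the practical question better? It would represent omitting the prime altogether, and would count any nonspecific DNA effect as part of the benefit. To change her decision, though, that effect would have to persist for eight weeks and be substantial beside the adenovirus's own strong innate stimulation. With transient innate signalling and no ovalbumin to remember, I would expect the two comparators to behave similarly. A third arm would spend mice on a distinction this pilot does not need.

Her default stands. The comparator mice should receive 50 µg of endotoxin-free empty pcDNA3 in the same volume of saline, intramuscularly, eight weeks before the unchanged adenovirus injection.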